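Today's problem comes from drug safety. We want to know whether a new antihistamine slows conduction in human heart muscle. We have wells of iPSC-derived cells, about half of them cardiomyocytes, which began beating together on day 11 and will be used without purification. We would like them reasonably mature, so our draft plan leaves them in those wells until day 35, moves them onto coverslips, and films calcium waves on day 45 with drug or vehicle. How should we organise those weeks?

A conduction map reflects how well the cells reconnected after you last pulled them apart. In unpurified cultures, much of that ability can disappear around day 20. Cells moved on day 35 tend to form poorly linked clusters, even after ten days of rest. You get slow waves, skipped beats and wave breaks, just what you might blame on the antihistamine.

So move them on day 15, or at least within days 12 to 18. Give them about five minutes of TrypLE at 37°C, and seed on Matrigel in RPMI/B27 with 10 µM Y-27632. Then leave them on those coverslips until day 45. They reach the same age, with well over the ten days of recovery they need. Move drug and vehicle groups together, and keep some wells undissociated for comparison.

Before dosing, pace at 60 and 100 beats per minute, and insist that every stimulus produces one unbroken wave. Good connexin staining cannot tell you that.

The boundary is approximate and rests on limited evidence. With a new line, try replating on days 14, 18 and 24, and map everything at one age.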